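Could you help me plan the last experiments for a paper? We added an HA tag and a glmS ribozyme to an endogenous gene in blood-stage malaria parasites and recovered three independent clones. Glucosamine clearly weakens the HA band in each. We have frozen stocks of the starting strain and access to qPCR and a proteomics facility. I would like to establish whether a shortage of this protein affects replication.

Thaw the starting strain, because your conclusion depends on it. Your blots show that the switch responds, but the insertion may have changed expression before you added any glucosamine. If it raised expression, a large drop could leave nearly normal levels. How often such shifts occur, and in which direction, is poorly known, so measure your own locus.

1. Grow the parent and tagged clones, each with and without glucosamine, in at least three biological replicates. Harvest by developmental stage, since editing may alter cycle length.

2. Quantify expression in all four arms with an assay that also works in the untagged parent. Use targeted mass spectrometry or an antibody against the native protein. Failing that, use efficiency-corrected RT-qPCR within the unaltered coding region, and state that RNA is only a proxy for protein.

3. Normalise to a loading control or reference gene. Calculate B = untreated tagged/untreated parent, r = treated tagged/untreated tagged, and W = B × r. Report each with uncertainty. W is the fraction of the wild-type level left, and depletion is 100 × (1 − W) percent.

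4. Confirm that glucosamine changes neither expression nor growth in the parent, and that anti-HA and the native protein assay give similar values of r.

5. Follow replication in every arm, preferably for three cycles or more, because phenotypes can lag behind expression.

6. Read the growth curves against B and W. With B near one, your treated versus untreated comparison stands. With high B, slow growth that improves on glucosamine suggests overexpression. With W near one, you have not created a shortage, and you need stronger depletion or conditional deletion. Even normal growth at low W does not prove that the protein is dispensable.

Until you have the parental measurement, describe the reduction only as relative to the untreated tagged line.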